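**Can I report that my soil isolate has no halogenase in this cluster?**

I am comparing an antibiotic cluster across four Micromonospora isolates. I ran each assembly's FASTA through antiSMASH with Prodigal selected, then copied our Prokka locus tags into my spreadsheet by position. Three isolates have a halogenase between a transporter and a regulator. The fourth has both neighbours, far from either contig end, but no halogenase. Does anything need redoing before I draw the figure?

**Best answer:** No, you can build the figure from those runs.

When Prokka and a single missing enzyme turn up in the same question, I check which program supplied the gene calls. With default settings, Prokka throws out coding sequences that overlap its RNA predictions, and a questionable antisense tRNA is enough to trigger this. If antiSMASH receives that annotation, it accepts the gene list as it stands, and a conserved enzyme can seem to have been lost.

You supplied plain FASTA files, though. antiSMASH called the genes itself with Prodigal, in the same way for all four isolates. Prokka contributed only the labels in your spreadsheet, so its filter never had a chance to affect the clusters.

Finish as you would for any comparison. Match the genes by protein similarity and order, and search the fourth assembly with one of the halogenase proteins using tblastn. If there is no counterpart, report the gene as absent. If a broken remnant lies between the transporter and the regulator, report it as disrupted.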